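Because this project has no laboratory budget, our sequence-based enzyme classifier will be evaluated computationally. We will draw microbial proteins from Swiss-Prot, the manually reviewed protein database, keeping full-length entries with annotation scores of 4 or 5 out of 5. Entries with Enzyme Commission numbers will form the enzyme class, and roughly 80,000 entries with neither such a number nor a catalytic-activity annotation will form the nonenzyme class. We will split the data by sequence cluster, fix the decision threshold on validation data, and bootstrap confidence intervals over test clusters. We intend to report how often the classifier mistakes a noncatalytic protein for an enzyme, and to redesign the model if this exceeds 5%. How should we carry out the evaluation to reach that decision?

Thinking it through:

An entry joins the enzyme class through a positive annotation, but joins the nonenzyme class merely by lacking one. Does that absence mean it is noncatalytic? Swiss-Prot includes probable hydrolases, transferases and other enzymes whose exact reactions are unassigned, and some have neither an EC number nor a catalytic-activity annotation. A score of 4 or 5 reflects the amount of annotation and does not certify that catalysis was excluded.

Could this change the decision? Suppose 3% of the negatives are enzymes and the model recognizes 90% of them. That contributes 2.7 percentage points of apparent error. A true false-positive rate of 3% would then read as about 5.6%, triggering a redesign because of correct predictions. Those numbers are illustrative, but little contamination is needed, and bootstrapping cannot remove the bias.

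Could related sequences or threshold tuning make the result too optimistic? Splitting by cluster limits leakage, resampling clusters respects their dependence, and the threshold is fixed before testing. What about fragments making one class artificially easy to recognize? Both classes are restricted to full-length entries, so I can dismiss that too.

How can the labels be checked without a laboratory? Deleting every negative with an enzyme-like domain would also remove inactive enzyme relatives, the hardest real negatives, and flatter the model. Reviewing function descriptions, Gene Ontology evidence and catalytic residues can distinguish many of these cases, and a few hundred entries would be manageable.

I would keep the split and bootstrap, but audit random samples of both flagged and unflagged negatives, with reviewers blind to the predictions, labelling each as catalytic, noncatalytic or unresolved. I would then weight the results back to the test set and calculate the rate with unresolved cases counted each way, including the audit's sampling uncertainty. I am confident hidden enzymes exist, though unsure how many. Redesign if the corrected range lies above 5%, retain the model if it lies below, and report an overlap as inconclusive.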